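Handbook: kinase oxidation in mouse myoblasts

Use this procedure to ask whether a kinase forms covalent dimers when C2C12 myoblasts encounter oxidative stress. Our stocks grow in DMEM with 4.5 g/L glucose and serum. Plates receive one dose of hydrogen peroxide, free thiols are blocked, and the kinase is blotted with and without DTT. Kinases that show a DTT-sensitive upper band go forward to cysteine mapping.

1. Move some cultures to 1 g/L glucose in advance, trying overnight and several days. Abundant glucose can hide peroxide-induced disulfides, probably by fueling their reduction.
2. Dose in that same medium. Substituting a last-minute PBS exchange for adaptation is unlikely to help, because cells carry their metabolic state with them.
3. Keep treated and untreated plates at both glucose levels, since glucose limitation might itself oxidize the kinase.
4. Compare media before dropping a candidate. The evidence comes only from tagged p53 in HEK293T cells, so myoblasts need their own check.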